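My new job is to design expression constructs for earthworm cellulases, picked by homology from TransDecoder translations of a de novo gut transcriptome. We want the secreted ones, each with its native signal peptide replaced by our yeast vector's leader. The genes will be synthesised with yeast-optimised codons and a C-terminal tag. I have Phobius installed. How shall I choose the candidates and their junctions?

Codon bias would be the usual fear, but synthesis takes care of it.

What I haven't got is an observed beginning for any of these proteins. A tool that interprets sequence by position will trust whatever first residue I hand it, so an error there spreads into its annotation. If TransDecoder has started upstream of the real codon, Phobius may show me a transmembrane helix where there is really a signal peptide. I'd get no cleavage site, and would reject a usable enzyme as anchored.

So I'll run everything, even the 5′-partials, and revisit negatives with a helix beginning inside about 70 residues, treating that figure as tentative. For each, I'll walk upstream from the helix to the first methionine I meet, remove what precedes it, log the edit and rerun Phobius. Those without one stay unresolved. Where a signal peptide appears, I'll compare the start with homologs, confirm cleavage with another predictor, and join the yeast leader to the first mature residue.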